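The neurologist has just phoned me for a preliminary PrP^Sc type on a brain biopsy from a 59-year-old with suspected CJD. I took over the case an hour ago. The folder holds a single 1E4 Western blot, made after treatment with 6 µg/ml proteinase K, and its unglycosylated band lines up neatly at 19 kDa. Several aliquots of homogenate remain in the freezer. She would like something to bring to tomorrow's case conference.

Underdigestion can make the apparent fragment smaller on a 1E4 blot. At this dose, both type 1 and protease-sensitive abnormal PrP can imitate type 2, so I must tell her "undetermined."

The spare aliquots will get graded doses up to 100 µg/ml. Only a band persisting beyond 25 counts, and as that cutoff is thinly supported, I'll verify it against both known types and non-CJD brain. Should 21 kDa emerge instead, I'll report type 1. Type 2 requires an enduring 19 kDa band that 3F4 also detects. If everything disappears, I'll pursue protease-sensitive disease.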